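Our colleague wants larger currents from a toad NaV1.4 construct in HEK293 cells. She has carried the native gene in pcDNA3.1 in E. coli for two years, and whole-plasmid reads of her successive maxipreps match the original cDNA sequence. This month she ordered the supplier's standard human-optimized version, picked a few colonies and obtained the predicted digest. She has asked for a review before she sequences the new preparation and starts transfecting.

She should proceed as planned. Recoding a channel to be as different as possible from its native DNA is worth considering when the gene deletes or rearranges in bacteria, because standard optimization may leave that problem in place. Her gene has stayed intact through repeated propagation, so there is no instability to cure. Her aim is expression, which is what the supplier's optimizer is designed for. She can sequence the preparation as usual, then compare its currents with those of the native construct and mock-transfected cells.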